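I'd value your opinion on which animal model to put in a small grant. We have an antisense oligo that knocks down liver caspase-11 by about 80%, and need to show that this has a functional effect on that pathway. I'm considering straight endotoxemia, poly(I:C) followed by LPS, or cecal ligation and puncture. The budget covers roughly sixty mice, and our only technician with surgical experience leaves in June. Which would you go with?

I'd choose straight endotoxemia, with an early pathway readout. It is well established as caspase-11 dependent, needs no surgery, and LPS induces caspase-11 by itself. Avoid making survival the primary outcome, because residual protein and caspase-11 outside the liver could mask a working oligo.

Use about twelve mice to pilot dose and timing, starting around 10 to 25 mg/kg intraperitoneally and sampling at six to eight hours. Then allocate ten each to active and control oligo with LPS, five each to the same oligos with saline, and six to LPS-treated Casp11 knockouts. That leaves twelve for confirmation.

Make liver gasdermin D cleavage the primary readout, supported by plasma IL-1β, IL-18, ALT and temperature. Early TNF should be largely unchanged, which helps show that TLR4 signaling is intact. Check in the pilot that the 80% knockdown holds after LPS induction, ideally in hepatocytes and Kupffer cells separately.

Poly(I:C) followed by LPS is the better alternative if you need to bypass TLR4, but lethality can still require TLR4 below roughly 25 mg/kg LPS, so you would need primed Tlr4 knockouts to confirm the dose in your colony. Priming also adds a variable and may erode your knockdown. I'd leave cecal ligation and puncture for a later grant, as it is variable, less specific to this pathway and dependent on the person you are losing.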